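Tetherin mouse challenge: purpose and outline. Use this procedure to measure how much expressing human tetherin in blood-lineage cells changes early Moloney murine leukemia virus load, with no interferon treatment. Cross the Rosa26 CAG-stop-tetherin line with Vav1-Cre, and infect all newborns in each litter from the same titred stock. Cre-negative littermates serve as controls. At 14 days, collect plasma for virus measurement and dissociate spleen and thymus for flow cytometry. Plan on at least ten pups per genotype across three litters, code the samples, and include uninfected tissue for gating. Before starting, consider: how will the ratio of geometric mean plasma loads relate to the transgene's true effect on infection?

The ratio of geometric mean plasma loads, Cre-positive over Cre-negative, should be a fair estimate of the transgene's true effect at 14 days, within sampling error. A ratio of 0.2, for example, would mean a fivefold reduction, while a ratio near one with a narrow interval would mean little effect.

The CAG promoter may well produce more tetherin than interferon would induce. That would matter if the aim were to infer what natural tetherin levels achieve. Here the aim is to measure what this transgene does without interferon treatment, so its expression level is part of the intervention, and any restriction it produces is a real result.

The comparison is also well matched. Vav1-Cre activates expression in blood-lineage cells before birth, and those cells are the main site of Moloney virus replication. Littermates share their mother, age, virus stock and endogenous mouse tetherin, while coding the samples guards against biased measurement.

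Analyse log-transformed loads with genotype as the factor of interest and litter as a block, then back-transform the difference and its 95% confidence interval. Ten pups per genotype should reveal a severalfold change, although a subtle one may remain unresolved. Use the spleen and thymus cytometry, gated against uninfected tissue, to confirm tetherin expression and see whether the fraction of infected cells follows plasma load. Report the ratio as the effect of blood-lineage transgene expression on early viraemia.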